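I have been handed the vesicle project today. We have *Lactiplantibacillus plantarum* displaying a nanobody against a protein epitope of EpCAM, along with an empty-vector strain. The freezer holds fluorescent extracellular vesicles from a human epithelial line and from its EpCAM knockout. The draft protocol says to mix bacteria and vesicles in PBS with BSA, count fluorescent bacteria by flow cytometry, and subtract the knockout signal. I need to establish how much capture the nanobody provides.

What else is on those knockout vesicles? They still carry human glycoproteins, which could bind bacterial lectins, and BSA will leave those sites open. If they stick more than the EpCAM vesicles do, the planned subtraction will hide real capture.

I will make PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to compete for the lectins. After matching vesicle counts and titrating the dose, I will test both vesicle types on both strains, with and without sugar. I can start with 4–5 hours at 4°C, then wash, fix and count.

I want knockout binding to become low and similar on both strains while EpCAM vesicle binding to the display strain holds steady. The lectin explanation is inferred, and its limited support comes from other particles and another species, so I may need a different concentration or competitor.

I will report all four values and calculate capture as display minus empty-vector signal with EpCAM vesicles. A separate tag stain will tell me how many cells display the nanobody at all.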